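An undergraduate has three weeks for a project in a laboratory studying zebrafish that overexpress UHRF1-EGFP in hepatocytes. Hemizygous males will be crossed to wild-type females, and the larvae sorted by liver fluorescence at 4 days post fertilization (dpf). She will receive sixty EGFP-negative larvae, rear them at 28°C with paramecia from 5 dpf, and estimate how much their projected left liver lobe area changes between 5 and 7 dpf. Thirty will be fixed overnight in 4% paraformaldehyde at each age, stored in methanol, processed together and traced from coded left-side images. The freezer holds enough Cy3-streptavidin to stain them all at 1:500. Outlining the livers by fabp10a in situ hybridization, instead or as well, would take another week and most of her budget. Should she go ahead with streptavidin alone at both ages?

Streptavidin outlines the larval liver because hepatocytes are rich in endogenous biotin, carried on their carboxylases. The measurement needs only a traceable edge, so the issue is whether anything would shift or obscure that edge differently at the two ages.

Feeding and yolk depletion could change hepatic biotin content, but area does not depend on brightness while the boundary remains clear, and these metabolic enzymes should be abundant at both ages. Gut and yolk can also stain, and residual yolk is more prominent at 5 dpf. However, the left lobe has a recognizable shape and position in side view, and the yolk is largely consumed by then, so manual tracing should separate them. UHRF1 overexpression might alter hepatocytes enough to weaken staining, but these larvae are the EGFP-negative offspring of hemizygous fathers and wild-type mothers. They should carry neither the transgene nor any maternally deposited product.

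Fixation and methanol cause some shrinkage, but both groups receive the same treatment, and two extra days in methanol are unlikely to matter. The biotin is covalently bound to protein and will not be extracted. In situ hybridization would involve the same shrinkage, plus protease treatment and heat. Its advantage is proof of hepatocyte identity, which a size comparison in normal larvae does not require. Thirty larvae per age, processed together and traced from coded images, make a reasonable design for estimating the change.

None of these concerns justifies a third of the available time and most of the budget. She should go ahead with Cy3-streptavidin alone at both ages, and confidence in that choice is high.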